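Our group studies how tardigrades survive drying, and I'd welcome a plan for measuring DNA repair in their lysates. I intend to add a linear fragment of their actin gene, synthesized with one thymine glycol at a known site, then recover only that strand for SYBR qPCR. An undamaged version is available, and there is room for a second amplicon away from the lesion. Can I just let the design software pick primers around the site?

Place the test primer yourself. In a synthetic hairpin, Taq copies through thymine glycol often enough that ordinary primers make some unrepaired DNA look repaired. There, a primer covering the lesion and ending one nucleotide past it (+1) does better, suppressing amplification as much as 50-fold or so. If your fragment behaves similarly, the software's primers would exaggerate repair.

Order primers ending several bases early and at −1, 0, +1 and +2, with A opposite the lesion wherever they cover it. Use non-proofreading Taq and touchdown cycling, in which the annealing temperature steps down over the first cycles. Run equal amounts of damaged and undamaged strand together, normalizing threshold cycles to your second amplicon.

"What actually holds the reaction back, and would the answer change your plan?"

The lesion might distort the primer's last base pair, or it might chiefly loosen primer binding. That is unresolved, but the plan is the same either way, because it measures discrimination directly. Take the primer that separates your two templates most while amplifying the undamaged one efficiently.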